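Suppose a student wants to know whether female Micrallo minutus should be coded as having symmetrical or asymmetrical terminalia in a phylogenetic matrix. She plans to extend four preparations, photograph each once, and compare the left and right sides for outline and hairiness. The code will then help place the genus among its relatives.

**1. Why could hairiness mislead her?**

Some of it may be loose setae held in the pouches beside the papillae anales. A packed pouch loses most of its load on extension, so her pictures would record only the remainder. Unequal filling also differs from unequal structure: the pouches match even when one is full and the other empty.

**2. How should she check her preparations?**

She should photograph identical views while the tip is retracted, after handling in fluid without extension, and after extension, counting shed setae each time. Each side's setae go into a separate labeled vial for comparison with those of both sexes.

**3. What should she do with the result?**

If setae leave only during extension, she should try recording contents just before it. If they leave during handling, she should try photographing ahead of that handling. If none leave, the extended views can serve for contents too. In each case, she should inspect both pouches, code their matching structure as symmetrical, and list their filling separately.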